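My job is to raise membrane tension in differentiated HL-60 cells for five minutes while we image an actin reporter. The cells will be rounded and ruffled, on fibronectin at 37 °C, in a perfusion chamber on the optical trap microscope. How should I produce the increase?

Half-strength medium comes to mind, but I'd be trying to tighten a wrinkled surface by inflating it. Where spare material feeds out easily, size can change a great deal while the load hardly moves.

The ruffles are my spare material. Doubling the volume takes about 60% more area, and neutrophils store roughly 100%. These cells can swell that far with no detectable change in tether force, probably by unfolding, so my "high tension" movies might show ordinary tension. Other labs' results are mixed, and I need to test ours.

Swelling won't count as evidence that tension rose. I'll pull tethers from the same cells before and after dilution, include an isotonic sham exchange, and measure volume separately at matched times. Starting at half strength, I'll work through stronger dilutions until force leaves its plateau. For imaging, I'll use one only if the cells stay intact and the force stays up for all five minutes.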